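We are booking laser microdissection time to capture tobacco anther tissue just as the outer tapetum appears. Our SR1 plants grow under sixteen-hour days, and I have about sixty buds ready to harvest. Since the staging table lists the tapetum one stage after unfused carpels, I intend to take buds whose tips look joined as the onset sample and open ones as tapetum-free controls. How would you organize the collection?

First, section a pilot set and score inner tapetum, outer tapetum and carpel fusion separately within every bud. Your controls are the main risk. Carpels close slowly, and under short days the inner tapetum precedes fusion by about two days. Nearly meeting tips usually mean that the inner layer is already present, while the outer layer arrives around fusion.

Next, check whether apparently joined tips still have distinct epidermises. If you take dental impressions before fixation, you can compare a surface cast with sections of the same specimen.

Measure each pistil, using sections below 3 mm, and plot all three scores against length. Keep buds that contradict the table. Choose length windows for no tapetum, inner tapetum only and emerging outer tapetum, and drop any external cue that spans the boundary you need. For controls, start looking where the carpels are barely arching.

Finally, confirm the layers in each bud before capture. The timing is thinly documented and may shift considerably with genotype and day length, so use the windows from your own SR1 plants.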